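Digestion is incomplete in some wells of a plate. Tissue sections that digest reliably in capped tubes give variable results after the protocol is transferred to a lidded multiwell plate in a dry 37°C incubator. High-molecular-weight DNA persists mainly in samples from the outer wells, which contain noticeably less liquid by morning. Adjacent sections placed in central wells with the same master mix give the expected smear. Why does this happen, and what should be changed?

The outer wells are evaporating. A plate lid is not vapor tight, and the edges lose water fastest in a dry incubator. Salts and detergent then become concentrated enough to impair the enzyme, and sections may partly dry out. Good digestion in the central wells clears both the tissue and the master mix.

Seal the plate with adhesive foil or a silicone mat, and put it in a closed, prewarmed box lined with wet paper towels. Keep samples in the inner wells and fill the perimeter with sterile water. Use enough mix to keep the sections well submerged, increasing the volume by about half at the same enzyme concentration if coverage is marginal.

Before using more tissue, incubate a plate of buffer overnight, spin down any condensation, and measure the remaining volumes. Losses below about 5% are acceptable. If they remain higher, digest for two to four hours with extra enzyme, keeping glycerol below 5% and confirming the smear on a gel, or return to capped tubes.

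Underdigested sections that stayed wet can usually be washed and digested again in fresh mix. Replace any that dried out, because further digestion will not repair damaged nuclei.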